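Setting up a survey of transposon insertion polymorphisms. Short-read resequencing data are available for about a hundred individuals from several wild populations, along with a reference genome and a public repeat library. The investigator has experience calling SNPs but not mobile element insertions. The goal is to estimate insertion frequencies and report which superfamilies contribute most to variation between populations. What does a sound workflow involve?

Discover insertions across all individuals, merge them into one site list, then genotype everyone at every site, much as in joint SNP calling. At roughly 10 to 15 times coverage or better, MELT in split mode with custom element references is a reasonable choice, plus its deletion module for reference insertions. At around 5 times or less, estimate population frequencies with PoPoolationTE2 instead.

Start with the library. Unless it was curated for this species, supplement it with RepeatModeler2, remove redundancy and host genes, and reannotate the reference. Map with BWA-MEM, retaining discordant and clipped reads. Pilot on five to ten samples, using McClintock 2 to compare alternative callers on simulated insertions.

Merge same-family calls within about 50 to 100 bp, keep sites genotyped in at least 80% of each population, and score absence only when reads span the empty site. Validate 30 to 50 calls across superfamilies by PCR or long reads.

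Calls inherit library labels, so one wrong label misassigns a whole family. Translate unverified DNA transposon consensuses and align them with trusted transposase catalytic domains, especially anything labelled Mutator in a vertebrate. Report those without a match separately as unconfirmed, unless shared termini and target site duplications link them to a verified family.

For each superfamily, report polymorphic site counts, frequency spectra, FST and its share of highly differentiated sites, bootstrapping over genomic blocks. Give both totals and per-site values, since abundant superfamilies otherwise win automatically.

Before interpreting anything, compare an insertion PCA with the SNP PCA. Clustering by depth, insert size or batch signals detection bias, which easily passes for population differences.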